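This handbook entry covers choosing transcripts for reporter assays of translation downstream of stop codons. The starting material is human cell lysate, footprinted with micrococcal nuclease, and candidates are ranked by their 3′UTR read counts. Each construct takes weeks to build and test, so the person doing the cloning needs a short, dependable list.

Most people would first shortlist whatever survives a high-salt digest, but that condition favors 3′UTR fragments whether or not they reflect translation.

1. Titrate nuclease on split lysate at 100 and 350 mM KCl, because salt is a digestion variable.
2. Compare 3′UTR shares alongside gradients and fragment lengths. Expect less at low salt or higher doses, since these fragments are salt-tolerant but nuclease-sensitive.
3. Confirm that trend yourself, because it comes from one laboratory and outside results vary.
4. Require separate evidence of translation before cloning, since salt survival supplies none.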